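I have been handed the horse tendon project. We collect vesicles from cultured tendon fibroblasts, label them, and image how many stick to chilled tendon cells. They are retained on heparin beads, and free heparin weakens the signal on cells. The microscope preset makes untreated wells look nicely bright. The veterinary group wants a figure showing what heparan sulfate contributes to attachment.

A rushed figure would label heparan sulfate the anchor when it could be a barrier. Heparin is more sulfated and binds more partners, so competition cannot decide this. With fibroblasts, stripping heparan sulfate from cells or vesicles can double binding or more, and our preset might clip that gain.

I will therefore set the detector on a digested pilot, aiming for linearity from 0.1 to 5 times control. Cells get heparinases I and III at 1.2 and 0.6 milliunits/mL for an hour at 37°C. Separately, vesicles get half those concentrations overnight at room temperature, followed by size exclusion and count matching. I need mock and chondroitinase controls, with removal confirmed by cell staining and vesicle ELISA.

After an hour's binding at 4°C, I will compare fluorescence per nucleus with paired mocks. More signal supports a barrier, and less supports an anchor. The barrier evidence comes from one fibroblast line and other labs' results are mixed, so I must establish the direction in these horse cells.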